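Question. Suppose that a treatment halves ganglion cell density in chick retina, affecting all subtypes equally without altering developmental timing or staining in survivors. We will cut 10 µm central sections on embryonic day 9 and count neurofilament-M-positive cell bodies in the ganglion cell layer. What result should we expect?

Model answer. One marker defines the count, so any other population carrying it would pad the total, much as T cells inflate counts of innate lymphoid cells that share their genetic reporter. That happens in chick retina through about day 6, when precursors of every neuronal class express neurofilament-M and one must count Islet1-positive, Prox1-negative cells instead, excluding cholinergic amacrine cells at day 6.

Padding, however, requires other labeled cells in the region counted. By day 8, central labeling has narrowed to ganglion, horizontal and bullwhip cells, and the last two lie in the inner nuclear layer. At day 9, neurofilament-M in the central ganglion cell layer therefore serves as planned. Expect about half the control count.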